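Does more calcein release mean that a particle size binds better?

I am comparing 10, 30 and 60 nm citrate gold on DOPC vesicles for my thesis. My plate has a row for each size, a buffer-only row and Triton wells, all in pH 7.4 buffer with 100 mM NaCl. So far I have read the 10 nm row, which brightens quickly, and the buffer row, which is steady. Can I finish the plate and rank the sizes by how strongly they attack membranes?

That would rank leakage in your saline buffer only. In sucrose, citrate gold across this size range releases very little dye, whereas 10 nm gold becomes strongly permeabilising in 100 mM NaCl. Your steady buffer row cannot warn you, because the leak takes particles and salt together.

Duplicate the layout with sucrose in place of NaCl. Use a single vesicle preparation, keep buffer, pH and particle-to-lipid ratios the same between media, and match both to the osmolarity inside the vesicles. Convert readings to percentages with 100 × (F − Fblank)/(FTriton − Fblank), giving each medium separate blanks. Add wells with neither osmolyte, plus their own osmotic blank, to see whether sugar is simply protective. Any size that releases dye only in NaCl should be described as causing salt-dependent leakage. Direct evidence for the salt effect is limited to one size and concentration, so check all three.

As for binding, dark wells can contain vesicles covered in gold. Use electron microscopy in both media, with light scattering and absorption spectra to catch aggregation, which could also scramble your size ranking.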